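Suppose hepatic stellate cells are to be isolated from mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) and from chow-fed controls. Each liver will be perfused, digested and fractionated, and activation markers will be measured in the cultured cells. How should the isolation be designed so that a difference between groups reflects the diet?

Each measurement reflects the animal's history plus everything its cells meet during preparation. Attributing a difference to diet therefore requires comparable preparations.

Identical sterile technique seems sufficient, yet without antibiotics it yields clean chow cells and consistently contaminated CDAHFD cells. That pattern is known from male C57BL/6 mice in one facility and is worth anticipating elsewhere.

The bacteria might already be in the liver, or they might enter during the procedure. Since this is unsettled, the design must allow for both. Filtering the enzymes and sterilizing the line guard against entry, while antibiotics act on susceptible bacteria from either source.

This gives the central step. After an antibiotic-free EGTA perfusion, include 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in all digestion, wash, gradient, staining and sorting buffers.

The drugs now become part of the cells' history, with uncertain effects, so controls must receive them too. Finally, some bacteria may survive. Treat both groups from the outset, inspect the final cells and examine the cultures daily.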